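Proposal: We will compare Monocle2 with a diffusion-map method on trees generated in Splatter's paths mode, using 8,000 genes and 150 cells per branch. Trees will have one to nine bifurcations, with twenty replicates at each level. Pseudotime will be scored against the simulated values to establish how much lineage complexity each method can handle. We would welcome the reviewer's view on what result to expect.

Review: The proposal turns up a difficulty setting on a generator and assumes that its answer key stays equally valid throughout. When data are built one step at a time, with nothing keeping new parts clear of old ones, a larger structure has more chances to run into itself. A method can then describe the data faithfully and still be marked wrong.

Here the steps are rounds of differential expression between waypoints, and the key is the labelled tree. I expect Monocle2's ordering to deteriorate with branching while the diffusion-map method holds up better, although the evidence for that contrast is limited. Reading the gap as a limit on lineage complexity would be unfair to Monocle2.

Splatter's paths mode increasingly places non-adjacent segments close together as bifurcations are added, and these short-circuits cost some methods much more than others. Please measure them before scoring. A reasonable, though unvalidated, index is the fraction of nearest-neighbour edges joining branches that share no branchpoint. Plot it against bifurcation count, base the main comparison on levels where it stays low, and report the others separately. Then repeat the comparison in PROSSTT, with the same check and the same 150 cells per branch.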